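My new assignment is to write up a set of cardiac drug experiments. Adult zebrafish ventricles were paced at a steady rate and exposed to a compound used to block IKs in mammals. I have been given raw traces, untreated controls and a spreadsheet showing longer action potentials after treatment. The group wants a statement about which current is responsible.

I cannot assume mammalian pharmacology carries over. JNJ303, for instance, prolongs zebrafish action potentials at doses that leave their IKs channel almost untouched.

So I need two signs. Late repolarization, the duration at 80% recovery minus that at 25%, should lengthen beyond control drift. The prolongation should also grow when I add the compound during IKr block, once 30 minutes of 10 µM E4031 has given a steady baseline. If both appear, I will confirm potency on the zebrafish channel. From the spreadsheet alone, I can report prolongation but name no current.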